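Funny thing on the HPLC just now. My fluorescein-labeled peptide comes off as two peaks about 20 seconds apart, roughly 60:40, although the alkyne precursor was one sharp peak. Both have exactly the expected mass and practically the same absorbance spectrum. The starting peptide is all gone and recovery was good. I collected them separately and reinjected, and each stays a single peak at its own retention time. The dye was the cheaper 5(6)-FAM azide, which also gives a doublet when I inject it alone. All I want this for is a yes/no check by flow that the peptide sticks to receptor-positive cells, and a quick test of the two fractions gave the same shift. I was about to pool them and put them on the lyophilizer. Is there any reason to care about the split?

No, go ahead and pool them. The two peaks are almost certainly your peptide carrying the 5- and 6-isomers of FAM. The dye gives a doublet on its own, the masses and spectra match, and 60:40 is an ordinary ratio for the mixed reagent. Both fractions also give the same shift by flow, which is all you need here.

A few things will help as you dry it down and use it:

- Wrap the tube in foil on the lyophilizer, then store it dark at -20°C, in aliquots once redissolved.
- Measure the concentration at about 494 nm in pH 9 buffer, using an extinction coefficient of roughly 75,000 per molar per cm. Fluorescein absorbs much less there in acid, so reading it in HPLC eluent would badly underestimate your stock.
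- Stain and wash at about pH 7.4, preferably on ice, because uptake into acidic endosomes dims the signal.
- Include receptor-negative cells or competition with about 100-fold excess unlabeled peptide, if you haven't already, to show that the shift comes from the receptor.

Record it as the 5(6) mixture so nobody later mistakes the doublet for an impurity. Single-isomer azide would only be worth buying if you eventually need one defined compound, for example for careful affinity comparisons.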